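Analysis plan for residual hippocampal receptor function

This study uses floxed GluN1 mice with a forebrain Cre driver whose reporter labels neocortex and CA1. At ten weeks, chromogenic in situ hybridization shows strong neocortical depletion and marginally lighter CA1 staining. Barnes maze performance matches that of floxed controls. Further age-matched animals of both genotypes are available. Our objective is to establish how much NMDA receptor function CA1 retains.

The primary outcome will be the fraction of neurons lacking synaptic NMDA currents, because staining and behavior can miss mosaic loss in perhaps half the cells.

We will record spontaneous events near −77 mV in magnesium-free solution with 15 µM glycine and GABA receptor antagonists. Cells whose slow events resist 20 µM NBQX but yield to 50 µM D-AP5 will count as positive, as essentially all controls must. Cells with only fast, NBQX-sensitive events will count as negative. We will report animal numbers and an exact binomial interval, allowing for within-animal clustering.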